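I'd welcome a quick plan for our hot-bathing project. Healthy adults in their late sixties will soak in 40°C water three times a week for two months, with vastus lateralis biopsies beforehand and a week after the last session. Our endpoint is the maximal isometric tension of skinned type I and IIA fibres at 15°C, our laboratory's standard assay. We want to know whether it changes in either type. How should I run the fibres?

Most people would reach for the standard assay, and that is right here. Human IIA fibres can deteriorate when activated warm on the rig, which is why brief isometric work at 37°C calls for a full protocol with fixed ends, a cool first contraction and tiny length changes. Your heat is applied to the volunteers, while the isolated fibres contract at 15°C. Mount and activate them as you normally do, divide plateau force by cross-sectional area, type them by SDS-PAGE and compare each person's values before and after.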